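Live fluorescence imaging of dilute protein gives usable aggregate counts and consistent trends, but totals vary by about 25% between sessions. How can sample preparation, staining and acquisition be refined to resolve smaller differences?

The biggest gain will probably come from running the conditions you want to compare in the same session, alongside a common reference. A 25% spread between sessions is unsurprising for this assay, and consistent trends suggest much of it is a shared shift that pairing will cancel.

1. Find where the variation enters. Image one chamber repeatedly, several chambers from one mix, and several independent mixes, then work on the step that adds most scatter.

2. Standardise handling. Use single-use aliquots from one batch, low-binding tubes, few transfers and volumes above 5 µL. Remove existing aggregates from the starting stock by spinning or size exclusion, then measure its concentration.

3. Control the surface and timing. Counts depend on how readily particles land, so fix the coverslip cleaning, coating, sample volume, temperature and delay before imaging. Seal chambers against evaporation.

4. Use one aliquoted dye stock, measured by absorbance after filtering, and work at the lowest concentration that gives reliable detection. For ThT, start at 1 µM, since 10 to 20 µM can suppress aggregation of dilute full-length p53. Other proteins may differ, so compare once with a sample stained only at the end, bringing both to the same final dye concentration. Include a dye-only blank.

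5. Fix the acquisition. Warm up for 30 to 60 minutes, measure power at the objective, and hold exposure, gain, focus offset and any TIRF angle constant. Check brightness with fluorescent beads, and compare with an unexposed field for light effects.

6. Count enough particles. Aim for about 1,000 per condition across at least 10 preset fields, which gives roughly 3% counting error. Correct for uneven illumination and use one detection rule relative to local noise.

Randomise imaging order and analyse log counts with session as a blocking factor, treating independent preparations as your replicates. If paired ratios vary by 10%, about six to eight pairs should resolve a 15% difference.

If surface capture remains the main source of scatter, count freely diffusing particles in a fixed volume instead, provided they are bright enough.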